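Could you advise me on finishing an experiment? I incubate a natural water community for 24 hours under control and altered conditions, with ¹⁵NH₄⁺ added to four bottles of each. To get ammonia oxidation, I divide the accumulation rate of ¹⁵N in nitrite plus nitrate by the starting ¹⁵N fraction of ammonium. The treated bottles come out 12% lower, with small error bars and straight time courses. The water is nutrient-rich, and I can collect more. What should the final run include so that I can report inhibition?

Track ammonium's ¹⁵N fraction throughout the run, and add parallel ¹⁵NO₂⁻ bottles, before claiming inhibition.

Your calculation holds that fraction, F, constant. In a natural community, regeneration supplies unlabeled ammonium while uptake removes tracer, so:

Apparent rate ≈ true rate × (time-averaged F / initial F).

A treatment that merely speeds ammonium turnover could produce your whole 12%. Replicates share this bias, and time courses look nearly straight even when F halves.

1. Prepare two sets of bottles for each condition. Give one ¹⁵NH₄⁺ plus unlabeled nitrite, and the other ¹⁵NO₂⁻ plus unlabeled ammonium. Match the additions, for example at 1 µM each.
2. Sample about four times, including zero, for the concentrations and ¹⁵N fractions of nitrite and nitrate. Remove nitrite with sulfamic acid before analyzing nitrate.
3. If you can, measure F at those times in the ammonium-labeled set, and divide product accumulation by its time average.
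4. Calculate an independent rate from the nitrite-labeled set, where ammonia oxidation supplies unlabeled nitrite and F plays no part. With f as nitrite's mean ¹⁵N fraction over an interval Δt:
   - Nitrite oxidation = Δ[¹⁵NO₃⁻] / (f × Δt).
   - Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.
5. Confirm that ¹⁵N leaving nitrite appears in nitrate, because these equations allow no other nitrite sources or sinks. If ammonium is subsaturating or differs between conditions, compare first-order rate constants too.
6. Compare the treatment effect between methods. A gap that changes with treatment signals a treatment-dependent bias.

Report inhibition only if it survives the correction for F or appears in the independent estimate. The nitrite approach may be too insensitive if oxidation is very slow relative to the nitrite pool, which makes measuring F essential. If neither is feasible, report apparent rates and state that altered oxidation cannot be distinguished from altered label dilution.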